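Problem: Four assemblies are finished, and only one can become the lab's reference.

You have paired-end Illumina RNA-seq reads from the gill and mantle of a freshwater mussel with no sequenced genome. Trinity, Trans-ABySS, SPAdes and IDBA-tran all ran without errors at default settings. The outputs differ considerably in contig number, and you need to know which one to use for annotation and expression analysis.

Solution: Do not simply keep the top scorer, because your choice of score largely fixes the winner. RSEM-EVAL follows completeness and, despite its size penalty, tolerates heavy duplication and misassembly. TransRate favors correct, lean assemblies but tolerates fragments. Their rankings can be nearly opposite. Labs report mixed results, including agreement, so check your own candidates.

1. Remove contigs under 200 bases, and run both scores with identical reads.
2. Record single-copy, duplicated, fragmented and missing BUSCOs separately. A completeness threshold alone lets bloated assemblies through.
3. Measure full-length recovery from complete BUSCOs and known proteins covered almost entirely by one contig.
4. Compare redundancy using duplicated BUSCOs and TransRate's fraction of uncovered bases.
5. If the scores conflict, drop clearly fragmented or incomplete candidates, then keep the least redundant of those with similar completeness.
6. If only redundant candidates remain, cluster and reevaluate them. Accept a worse RSEM-EVAL score if duplication falls and complete genes survive.

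Inspect contigs matching unrelated proteins for false joins, and report both scores with your chosen trade-off.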